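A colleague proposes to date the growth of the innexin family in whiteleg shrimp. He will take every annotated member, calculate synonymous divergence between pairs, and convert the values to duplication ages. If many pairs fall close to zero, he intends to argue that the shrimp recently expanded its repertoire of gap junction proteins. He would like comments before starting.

The ages describe shrimp duplications only if the shrimp's own genes were duplicated, and the plan never checks this. The genome contains multiple near-identical copies of a nimavirus about 280 kb long. Its innexin-like genes have open reading frames, conserved domains and predicted introns, and they appear to raise the family count. The likely explanation is that each insertion brings another copy. Pairs of these would fall near zero, exactly where he expects his evidence.

Before calculating anything, he should align the contigs bearing near-identical innexins and establish how far the shared sequence runs. He should then apply protein and profile searches to all of it, since adjacent genes may look just as host-like. An innexin lying among several genes of a large DNA virus, for example those for its polymerase, capsid and envelope, is virus-borne. A contig too short to reveal the neighbourhood supports neither assignment.

A real host expansion may remain after this sorting. I recommend going ahead with dating for the copies in distinct, ordinary host sequence, with viral and unplaced copies listed apart.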